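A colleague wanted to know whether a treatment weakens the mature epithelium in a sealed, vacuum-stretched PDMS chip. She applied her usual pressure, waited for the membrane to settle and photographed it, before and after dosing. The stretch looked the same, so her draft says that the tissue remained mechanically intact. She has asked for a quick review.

The photographs cannot support that conclusion, because PDMS dominates static stretch. Soft epithelium can still add enough damping to lengthen recoil by about half. She should film an abrupt vacuum release and, after any instantaneous jump, fit strain to ε(t) = ε_rest + A·exp(−t/τ_c). She should compare this retardation time, τ_c, before dosing, after dosing and after trypsinizing the cells away, keeping the pneumatics unchanged. A fall toward the cell-free value suggests damage. Results vary between laboratories, so she must confirm that her healthy and stripped chips differ beyond their scatter.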